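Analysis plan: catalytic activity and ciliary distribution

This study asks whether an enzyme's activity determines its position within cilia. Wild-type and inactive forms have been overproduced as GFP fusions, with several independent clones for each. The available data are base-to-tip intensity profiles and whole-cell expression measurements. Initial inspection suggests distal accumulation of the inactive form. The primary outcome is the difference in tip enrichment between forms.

Interpretation will wait until both forms have been remade with an unrelated monomeric tag in otherwise identical constructs. GFP may retain only the form that concentrates locally, an effect that shared tagging, matched expression and replicate clones cannot exclude.

After verifying wild-type activity and comparable expression, we will compute (tip − background)/(shaft − background) from mean intensities for all four constructs. Only a difference exceeding clonal variation under both tags will enter trafficking models. Accumulation confined to one tag will be reported as a likely artifact, pending immunostaining of untagged mutant.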